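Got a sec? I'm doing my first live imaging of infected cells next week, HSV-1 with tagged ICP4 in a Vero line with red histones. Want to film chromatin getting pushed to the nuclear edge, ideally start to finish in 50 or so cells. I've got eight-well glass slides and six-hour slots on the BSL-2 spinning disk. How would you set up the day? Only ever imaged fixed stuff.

I'd synchronise infection beforehand and film from about 3 to 8.5 hours, leaving half an hour for setup. Margination can run later, so fix a pilot at 4, 6, 8 and 10 hours this week to choose your window.

Seed around 25,000 cells per well the day before. Bind at MOI 10 for an hour at 4°C, wash, and start the clock with warm phenol red-free medium. Start another slide two hours earlier if the holder fits two. Even with entry synchronised, cells can begin viral expression hours apart, so if too few fit your window, try MOI 20 to bring them a little closer together.

Prewarm the chamber to 37°C with humidity and CO2. Using 60x and hardware autofocus, take 15 to 20 fields every ten minutes, with seven slices 1 µm apart. Choose nuclei with small ICP4 foci.

Keep lasers low and accept grainy images. Include a mock well, and check unimaged infected fields afterwards to spot phototoxicity.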